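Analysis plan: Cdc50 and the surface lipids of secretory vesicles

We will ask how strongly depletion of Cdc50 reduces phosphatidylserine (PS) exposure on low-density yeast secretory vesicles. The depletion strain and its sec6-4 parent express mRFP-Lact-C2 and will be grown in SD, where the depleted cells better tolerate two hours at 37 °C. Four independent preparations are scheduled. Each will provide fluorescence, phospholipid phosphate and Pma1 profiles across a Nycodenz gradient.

**Primary outcome.** Relative exposed PS will be (depleted − PS-free) / (parent − PS-free), calculated within each preparation from fluorescence per phospholipid.

**Essential control.** Every preparation will include PS-free vesicles from sec6-4 cho1Δ cells expressing the same probe. All strains will share one batch of SD containing 1 mM ethanolamine, because background depends on medium.

**Rationale.** In SD, vesicles lacking PS may retain around two-thirds of the parental signal. An uncorrected decline of 30% could therefore conceal a loss of about 90%. That background estimate is provisional, so only our measured values will be used.

**Fractions.** We will analyse the phospholipid peak and its neighbours, provided it coincides with Pma1 and is absent from unshifted cultures.

**Inference.** We will report the mean and confidence interval of the corrected values and compare the depleted strain with both controls. A match to cho1Δ will be reported as no detectable exposed PS. Overlapping controls will be reported as uninformative.

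**Limits.** Equal background and a linear response are unverified assumptions. Any claim about flipping will also require total vesicle PS.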